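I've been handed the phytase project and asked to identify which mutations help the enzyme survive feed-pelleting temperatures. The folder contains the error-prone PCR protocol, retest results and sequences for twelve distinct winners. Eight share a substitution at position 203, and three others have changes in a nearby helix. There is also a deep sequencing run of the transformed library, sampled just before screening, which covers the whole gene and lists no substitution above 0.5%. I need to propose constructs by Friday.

My instinct is to put 203 first because it keeps recurring. When would that mislead me? It would if the change had already filled much of the library, as can happen when a minor template variant or early PCR error passes through a bottleneck. Winners would then inherit it whether or not it helped, and comparing them with the template would hide that history.

Here, though, the starting frequencies have been measured in the very library that was screened. Nothing exceeded 0.5%, so there was no dominant background. Sequencing a handful of unselected colonies would add almost nothing. The change at 203 went from at most one clone in two hundred to two thirds of the winners, and I can read that as enrichment. I'll rank by recurrence as usual.

I'll begin by tabulating all the changes in the twelve winners, including silent ones. The clones are distinct, so each counts once. I'll put each mutation's starting frequency beside its count.

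Position 203 heads the construct list. The helix substitutions come next, since several changes in one small region make it a plausible contributor to stability. After those, I'll consider any remaining substitutions that share a chemical character.

For the builds, I'll streak out the parent, take one colony and verify its gene. Each candidate goes into that plasmid on its own, and each finished construct gets sequenced.

I'll then express the mutants and parent side by side in fresh cells, with replicate cultures. Measuring activity both before and after heating will let me separate better survival from higher expression. If a candidate that originally accompanied 203 does nothing alone, I'll make the double mutant and compare it with 203 by itself.

Friday's proposal will name 203 as the leading candidate and the helix changes as the next tier. I can order the primers today.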